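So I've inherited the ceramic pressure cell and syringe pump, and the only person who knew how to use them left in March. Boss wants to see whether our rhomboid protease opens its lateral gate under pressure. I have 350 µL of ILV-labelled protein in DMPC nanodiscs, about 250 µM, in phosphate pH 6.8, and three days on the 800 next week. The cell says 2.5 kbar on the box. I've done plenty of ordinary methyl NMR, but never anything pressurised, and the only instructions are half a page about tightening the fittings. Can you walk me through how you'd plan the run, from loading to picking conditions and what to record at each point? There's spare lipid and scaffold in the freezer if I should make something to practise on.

Make empty discs and rehearse this week, because pressure freezes DMPC and that could masquerade as gating. Get the manufacturer's manual and confirm your cell's working limit, fill volume and seal procedure. Exchange the protein into Bis-Tris at pH 6.8, since phosphate drops about 0.4 units per kbar.

Practise with buffer first. Inspect the ceramic for chips, fit a fresh seal, load without bubbles and purge the line, keeping sample and pump fluid apart with the specified oil or separator. Pressure-test behind a shield, outside the magnet, holding for 30 min. Never tighten pressurised fittings, and keep the pump beyond the 5 gauss line.

I'd use 40 °C if the protein tolerates it, where DMPC alone should gel around 700 to 900 bar. Spend half a day locating that transition with proton 1Ds of empty discs. An embedded protein can disorder nearby lipids and delay gelling by several hundred bar. Your rhomboid's effect may differ, so run 1Ds every 100 bar on the loaded discs too, and take the sigmoidal drop in their lipid chain signals as your transition. Then take the protein to 2 kbar, limit permitting, in 250 bar steps, adding points below that transition. Each time, wait 15 min, tune, shim, check the pulse and record a 1D and an hour's HMQC. Release slowly and repeat 1 bar to check recovery.

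Use the remaining time to repeat at 30 °C, where the transition may be clearer. Changes arriving about 500 bar earlier are probably following the lipid. Changes clustered at the gate while the loaded discs are still fluid are your candidates for opening. If gelling obscures everything, use POPC next time.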